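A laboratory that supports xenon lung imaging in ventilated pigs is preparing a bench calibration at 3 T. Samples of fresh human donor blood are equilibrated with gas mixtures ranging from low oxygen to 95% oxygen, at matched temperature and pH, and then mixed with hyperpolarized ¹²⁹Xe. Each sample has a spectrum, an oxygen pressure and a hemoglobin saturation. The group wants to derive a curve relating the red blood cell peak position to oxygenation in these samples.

Xenon rapidly samples environments inside red cells, so its frequency reflects the mixture of oxygenated and deoxygenated hemoglobin. Saturation describes that mixture, giving shift = f(saturation), which levels off once hemoglobin is full.

In pigs this reasoning appears to fail: the shift falls with oxygenation, even beyond saturation, and needs calibrating against arterial oxygen pressure. These samples are human blood, however, so the usual relationship applies. Fit each red cell peak, plot its shift against measured saturation, and fit a smooth rising curve, allowing for curvature. Use it for human blood under these conditions.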